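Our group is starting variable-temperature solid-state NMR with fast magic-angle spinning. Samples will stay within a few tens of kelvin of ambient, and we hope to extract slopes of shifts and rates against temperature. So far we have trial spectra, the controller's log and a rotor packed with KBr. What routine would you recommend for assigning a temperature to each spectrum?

Build the routine around three thermometers, because KBr cannot referee itself. Its relaxation and shift readings may lie roughly 10 K apart, and relaxation may report one and a half times the real temperature change while agreeing with your log. This varies among labs, so find out locally.

Choose at least three set points at your working spin rate and gas flows. At each, solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ for ⁷⁹Br, and also evaluate T = T_ref − (δ − δ_ref)/0.025. Units are seconds, kelvin and ppm. The shift needs drift correction and a known reference temperature under slow spinning.

The deciding measurement is neat methanol, sealed in a rotor and run identically. The distance Δ between its two proton lines yields T = 409.0 − 36.54Δ − 21.85Δ², usable over roughly 180–330 K.

Accept that scale once a second thermometer reproduces its span within 1–2 K. Compare absolute temperatures separately, and document outliers without blending them in. When nothing agrees, calculate each slope on all three scales and state the range.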